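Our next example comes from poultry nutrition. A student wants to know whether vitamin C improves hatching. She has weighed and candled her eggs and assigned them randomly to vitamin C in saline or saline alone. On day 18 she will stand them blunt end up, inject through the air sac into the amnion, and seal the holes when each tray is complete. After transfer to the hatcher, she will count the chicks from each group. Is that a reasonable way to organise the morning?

Survival after an egg injection can reflect what the embryo was lying next to when the dose arrived. Around day 4, it floats beneath the air sac of an upright egg, which probably explains reports of extra deaths when DMSO is left there for minutes. That is when you seal and lay down each egg at once. Her embryos, however, are at day 18 and receive saline. There is no tiny embryo under concentrated solvent, and upright handling is routine at this age. She can work tray by tray and compare hatch rates normally.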